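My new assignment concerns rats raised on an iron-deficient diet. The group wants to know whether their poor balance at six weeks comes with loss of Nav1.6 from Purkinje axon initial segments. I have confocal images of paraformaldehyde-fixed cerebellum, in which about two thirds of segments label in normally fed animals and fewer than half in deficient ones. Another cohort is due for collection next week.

Why would a third of healthy segments lack their main sodium channel? I suspect detection. Paraformaldehyde or a poor antibody can make occupied segments look empty, and the error may differ between diets despite identical handling. Better staining might erase the difference, so I cannot yet report either absence or a decrease. Next week's animals should get glyoxal and a properly piloted antibody.

1. I will perfuse with PBS followed by 3% glyoxal, 0.75% acetic acid and 20% ethanol, pH 5.0, and leave the brains in that fixative overnight.
2. They will spend one night in 10% sucrose and another in 30%, before I freeze them in OCT and section at 20 µm.
3. After rehydration, I will block for at least two hours with 10% goat serum and 0.3% Triton X-100 in 0.1 M phosphate buffer.
4. Having chosen the Nav1.6 antibody and dilution on control sections, I will apply it with anti-Kv1.2 in blocking buffer overnight at room temperature.
5. Three ten-minute washes come next, then two hours in secondaries, three more ten-minute washes and mounting.
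6. I will identify each segment by the Kv1.2-positive pinceau around it, confirming that both diet groups have formed these structures. Ankyrin-G labels too much of the granule layer for easy identification, though I can use it for length.
7. For every rat, I will compute 100 × Nav1.6-positive segments / Kv1.2-identified segments.

This approach comes from mice, so the pilot must show that it transfers. If controls fall well short of complete labeling, I will keep improving detection before comparing diets. Glyoxal does not rescue every antibody, and its advantage over light paraformaldehyde fixation or antigen retrieval is untested. Changing fixative with antibody and landmark held constant would show its contribution here.

Even matching fractions would leave channel amount and function open. Testing whether sodium current falls will take recordings.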